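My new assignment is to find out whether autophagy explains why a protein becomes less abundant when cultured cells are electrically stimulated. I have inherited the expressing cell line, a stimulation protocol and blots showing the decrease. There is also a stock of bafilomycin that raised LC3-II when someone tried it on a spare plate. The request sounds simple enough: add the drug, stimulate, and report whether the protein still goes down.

Suppose it does still go down. I could only count that against autophagy if the pathway stayed blocked while the current flowed, and the spare plate never saw any current. Stimulation can push LC3-II in bafilomycin-treated cells most of the way back to vehicle levels. Support for that is narrow, and my cells may behave differently, but I have to look.

So I need bafilomycin with stimulation, bafilomycin with sham, and a vehicle partner for each. I should use the expressing line itself, ideally beside an empty-vector line, because the construct may change how the markers respond.

Timing matters most after that. For a six-hour treatment, I will start stimulating at hour four and leave the drug in place. Lysis buffer must be ready at hour six for every dish. If I let the cells rest, the markers could recover and make a doubtful block look sound.

I will measure my protein and LC3-II in the same lysates, corrected for loading. I can add p62, though its shift may be too small to see. First I will confirm that the drug increases LC3-II under sham. Then I will divide the drug-minus-vehicle difference in stimulated cells by that difference in sham cells, using independent repeats to judge the noise.

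If the answer is around one, I can read the inhibitor experiment normally. If it is clearly far lower, I must report the route as unresolved, however convincing the protein loss looks.

In that case, I would consider cell damage, restored degradation, reduced autophagosome formation and drug inactivation. Sensible, though unproven, next steps are a viability assay, a lysosomal pH probe, and testing fresh cells with drug medium that was stimulated on its own. I could then change the dose or switch to lysosomal protease inhibitors or ATG7 depletion. Any replacement would need its own validation during stimulation.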